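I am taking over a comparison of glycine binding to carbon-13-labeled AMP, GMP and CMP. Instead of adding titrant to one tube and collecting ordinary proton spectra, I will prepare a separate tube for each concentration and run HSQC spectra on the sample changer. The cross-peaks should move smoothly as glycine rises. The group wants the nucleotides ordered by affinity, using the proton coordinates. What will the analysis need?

The usual move is to fit one clean peak per nucleotide, which can let my peak selection set the order. In phosphate with magnesium at 298 K, AMP can come first for glycine by H8 and last by H2. HSQC observes those same protons, so I should expect the problem here too. CMP may be affected, and I will have to check GMP.

First I'll follow every resolved, nonexchanging proton, at least two per nucleotide if possible. Each gets its own fit to δ = δ₀ + Δδmax·L/(Kd + L), with L as glycine concentration. Unless Kd is far above the nucleotide concentration, I need the quadratic version. Straight lines give only Δδmax/Kd, so I can't rank from those alone.

Matched replicate tubes without glycine will give me the noise. I'll plot each log Kd, with its bootstrap interval, against the largest observed shift change and flag the curves that level off. Tiny or nearly linear shifts often yield extreme constants, but that isn't an established explanation for AMP, whose protons might sense different processes. My plot will only tell me whether the disagreement is confined to poor curves.

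If it is, or if everything agrees, I'll rank by a shared Kd for each nucleotide, with separate δ₀ and Δδmax values for every proton. That favors the larger shifts, which an unfiltered average would not. It performs well for proteins and cyclodextrins, but its accuracy for my pairs is unsettled. I'll show the individual values alongside it. If big, saturating shifts conflict, I'll report each one and check pH, magnesium and referencing across the tubes.

Then I'll rerank without each proton in turn. If nothing well constrained remains, I'll say the value rests on one proton. I'll claim only differences that exceed their uncertainty and survive all informative omissions. Any order that flips gets reported as probe-dependent, with the proton named, and goes to a second technique.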